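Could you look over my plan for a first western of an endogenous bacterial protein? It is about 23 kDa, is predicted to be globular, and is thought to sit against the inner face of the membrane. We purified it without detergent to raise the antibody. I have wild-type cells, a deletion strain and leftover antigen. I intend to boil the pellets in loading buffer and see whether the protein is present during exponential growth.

The most useful change is to run every sample both unheated and boiled. Heat loss is usually associated with proteins that cross the membrane repeatedly, but it can also hide a small, globular protein like yours. Your loading control could survive and give no warning.

Break both strains by sonication on ice with protease inhibitors, since heat will no longer lyse the cells or stop proteolysis for you. Mix with reducing Laemmli buffer, then split. As starting conditions, give one tube 10–15 minutes on the bench and its partner 5 minutes at 95 °C. Load equal amounts straight away on one gel, including antigen prepared each way.

Look for a band that the deletion strain lacks, bearing in mind that unheated proteins may run at an unexpected size. Use whichever preparation makes that band strongest, and keep boiling if they tie. The precaution rests on very limited evidence, so your own lanes should decide.

Should both be blank, try an unboiled membrane fraction and spike antigen into unboiled extract to find your detection limit.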